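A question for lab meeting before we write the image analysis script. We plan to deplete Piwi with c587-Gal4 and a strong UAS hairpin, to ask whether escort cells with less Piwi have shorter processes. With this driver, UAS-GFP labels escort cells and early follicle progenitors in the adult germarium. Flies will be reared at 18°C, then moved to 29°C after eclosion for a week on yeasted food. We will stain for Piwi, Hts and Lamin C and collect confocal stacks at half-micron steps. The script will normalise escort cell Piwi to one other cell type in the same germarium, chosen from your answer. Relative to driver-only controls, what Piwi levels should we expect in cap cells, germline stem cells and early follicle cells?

The adult GFP pattern tells you where the driver is active now, whereas Piwi staining will also reflect where it was active earlier. During development, c587 is expressed broadly in the ovarian soma, including cells that give rise to the niche. Rearing at 18°C weakens Gal4 but does not switch it off, and you mention no Gal80. With a strong hairpin, even a fraction of full activity over roughly two weeks of larval and pupal life could deplete Piwi substantially.

Cap cells could therefore start adulthood with little Piwi. They do not divide, so they cannot dilute loaded silencing complexes, which may persist for days. Recovery must wait for those to decay and for new protein to accumulate, while any faint adult driver activity at 29°C would oppose it. A week may not be enough, so their lack of GFP is poor reassurance.

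Early follicle cells have the opposite history. Their progenitors express the driver and divide roughly twice a day, so existing Piwi should be diluted many times over during your week. The hairpin will also dilute once the driver turns off, but that takes several divisions, probably delaying recovery until beyond the germarium.

Germline stem cells do not express this driver, and silencing spreads poorly between fly cells. They divide about daily and should keep replenishing their own Piwi. Somatic knockdown may produce extra undifferentiated germ cells, but Hts and Lamin C let you select those with a spectrosome touching the cap. Half-micron steps will sample their nuclei adequately.

I would expect Piwi to be clearly reduced in cap cells, strongly reduced in early follicle cells and near control levels in germline stem cells, so normalise to the stem cells. I am fairly confident about the last two predictions, and less so about cap cells. Before fixing the script, confirm that raw stem cell intensity is similar between genotypes stained together and imaged with identical settings.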